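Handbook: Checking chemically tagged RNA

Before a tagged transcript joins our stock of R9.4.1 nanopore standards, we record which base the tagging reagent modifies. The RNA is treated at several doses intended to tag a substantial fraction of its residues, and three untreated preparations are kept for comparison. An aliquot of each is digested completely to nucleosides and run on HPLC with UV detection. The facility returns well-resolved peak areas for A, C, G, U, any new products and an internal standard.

1. Compare the total for each nucleoside across doses, and identify the one that is depleted. Tagging converts the parent into a different compound, so its peak shrinks. Totals by base can mislead when they are Guppy mismatch counts from intact RNA in an R9.4.1 pore, where a tag on C can raise errors mostly at U. These aliquots were digested and separated, leaving no neighboring bases or base-caller to shift the signal. The ordinary reading therefore holds, even if the answer is U.

2. Express each area relative to the internal standard and the amount of RNA digested. This keeps differences in loading from looking like a reaction.

3. Calculate the fraction lost as 1 − (treated value / mean untreated value). Compare it with the spread among untreated preparations, because small losses may be measurement noise.

4. Check that a product peak grows as the parent declines, which supports conversion over poor recovery.

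5. Record the depleted nucleoside as the target. If several decline, list them all, since a reagent may react with more than one base.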